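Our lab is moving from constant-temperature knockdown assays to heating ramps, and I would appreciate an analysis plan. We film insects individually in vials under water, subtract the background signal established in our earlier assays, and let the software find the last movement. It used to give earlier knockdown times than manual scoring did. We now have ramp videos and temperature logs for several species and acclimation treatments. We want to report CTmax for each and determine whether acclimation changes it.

Validate the ramps separately, and for now regard their CTmax values as more likely too high than too low.

Your software makes two opposing mistakes. It overlooks weak twitches, which probably explains the early knockdown times. It also counts bubbles, debris and flicker as movement, and one such event after coma is enough to delay the endpoint. A long recording in warming water may contain artifacts that your old calibration never captured, so the overall bias can reverse. The resulting temperature error is the ramp rate multiplied by the timing error.

This explanation is inferred and has not been established across rigs. It may not hold with dry arenas or better filtering, and there is no general correction. Check your system as follows:

1. Measure noise afresh for each species by filming dead insects through the entire ramp. See whether the signal grows with temperature, and use its maximum as the threshold.
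2. Use bins of roughly 15 seconds for both controls and live insects. Subtract the threshold from summed activity and set anything negative to zero.
3. Graph activity against logged temperature. You should see a peak and then a collapse. Watch the footage for endpoints well beyond it. Check tight clusters too, since they may mark a shared artifact or the end of filming.
4. Have someone score a subset from every species, treatment and assay type. Calculate automated minus manual values and test for method effects and method-by-treatment interactions. This is the step that establishes the direction of your bias.
5. Record the last midline crossing, with software and observer using the same body landmark, and count the animals that never cross.
6. Compare total distance travelled. Both this and crossings can expose acclimation effects that last movement hides.

Treatment rankings often hold despite an offset, but present the endpoints as relative measures until the manual check supports their absolute values.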